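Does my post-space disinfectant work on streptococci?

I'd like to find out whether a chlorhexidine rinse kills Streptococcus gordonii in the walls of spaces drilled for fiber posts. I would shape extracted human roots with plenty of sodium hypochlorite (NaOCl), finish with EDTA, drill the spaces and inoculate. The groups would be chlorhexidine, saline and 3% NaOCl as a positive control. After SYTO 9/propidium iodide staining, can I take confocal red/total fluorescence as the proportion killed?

Best answer: Take the NaOCl out of your shaping routine. Use saline between files, clear the smear layer with sonically activated 17% EDTA after drilling, and rinse with ultrapure water. Bacteria still colonize dentin prepared like this.

Human root dentin prepared with NaOCl and EDTA fluoresces red after staining even if it was never inoculated, and frequent NaOCl use makes it brighter. Your plan would add red to all three groups, so even saline could appear to kill.

Your positive control needs further attention, because background also appears when EDTA-prepared roots meet NaOCl only as a treatment, although that observation comes from infected roots and is unquantified. Put uninfected roots through each rinse and image them before and after staining, at the settings used for the infected ones. Expect extra red in the NaOCl group.

The first thing to try is estimating background from those roots and excluding it before calculating your ratio. Set aside uninfected roots for all three groups now, and confirm killing by culture wherever dentin and streptococcal signals remain inseparable.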